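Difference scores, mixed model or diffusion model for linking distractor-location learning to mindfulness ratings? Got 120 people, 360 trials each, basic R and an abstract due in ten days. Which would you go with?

Go with the mixed model, which handles the unequal trial counts and is manageable in ten days. Diffusion modelling would need more time and more rare-location trials.

1. Keep correct trials, including distractor-absent ones, dropping location repeats and RTs under 200 ms.
2. Code location as -0.5 for frequent and 0.5 for rare, and standardise mindfulness.
3. With lmerTest, fit `lmer(log(rt) ~ location * mindfulness + (1 + location | id), data = d)` to distractor-present trials. The interaction is your test. Keep the random slope, since omitting it inflates false positives.
4. Distractible people have more to suppress, so estimate capture (rare minus absent RT) using half the rare trials, then refit without those, adding `location * capture`.
5. Plot difference scores against mindfulness and check split-half reliability with and without bivariate outliers, which can inflate it.

If the model won't converge, report raw and capture-adjusted difference-score correlations with confidence intervals. Your sample can reliably detect only about r = .25 or larger, so word a null cautiously.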